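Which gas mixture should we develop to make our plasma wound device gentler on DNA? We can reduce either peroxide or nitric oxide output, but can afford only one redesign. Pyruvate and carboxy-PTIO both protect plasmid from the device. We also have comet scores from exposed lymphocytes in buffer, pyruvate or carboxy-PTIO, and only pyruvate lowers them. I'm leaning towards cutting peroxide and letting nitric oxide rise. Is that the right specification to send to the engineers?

Hold the specification until you know what carboxy-PTIO does to your lymphocytes with the device off. Letting nitric oxide rise assumes that removing it made no difference. Yet this scavenger can protect plasmid while independently giving lymphocytes a comet score around 60%, regardless of plasma. You could end up increasing a damaging species. Support for that figure is thin, and other groups see harmless or protective effects in different systems, so test it locally.

1. Give unexposed cells each scavenger, its solvent, buffer or a positive control, using your actual concentrations, embedding and incubation.
2. If a scavenger raises the baseline beyond replicate noise, use less or incubate more briefly, then verify plasmid protection. Replace it if you cannot achieve both.
3. Run zero and several exposures below the scoring ceiling, at least three times independently.
4. Plot raw scores. A high, flat line signals reagent damage, which subtraction cannot repair. A normal start with a gentler slope signals protection. Overlap with vehicle from zero means no protection, and then you can examine uptake, depletion or an uninvolved target.

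Choose the gas after confirming the attribution by direct measurement or unrelated scavengers. At present, nitric oxide's contribution in cells is undetermined.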